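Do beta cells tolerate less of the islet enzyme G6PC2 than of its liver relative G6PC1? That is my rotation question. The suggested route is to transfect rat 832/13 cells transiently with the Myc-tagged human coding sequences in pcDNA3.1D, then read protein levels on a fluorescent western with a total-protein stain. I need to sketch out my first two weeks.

The backbone, pcDNA3.1D, is what stands out. In this cell line it gives much less human G6PC2 than G6PC1, and I could easily misread that as intolerance. Put both in pJPA5 and G6PC2 climbs steeply, G6PC1 climbs modestly, and they finish roughly even. Any claim about the proteins therefore needs the comparison in that second vector.

Week one goes to moving both inserts, with the same Myc tags, into pJPA5. In week two I'll transfect them in neighboring wells and take their ratio from lysate dilutions normalized to total protein.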